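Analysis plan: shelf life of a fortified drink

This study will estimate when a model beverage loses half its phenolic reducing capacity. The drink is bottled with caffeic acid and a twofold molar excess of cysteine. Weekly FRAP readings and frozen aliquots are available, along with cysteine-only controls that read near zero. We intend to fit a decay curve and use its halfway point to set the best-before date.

Existing readings will not be fitted, because cysteine loss could masquerade as phenolic decay. Despite negligible controls, twofold thiol can double phenolic FRAP responses, and this pair may approach fivefold, beyond simple recycling corrections.

We will reassay aliquots, adding mercury(II) acetate before the reagent under hazardous-waste controls. The target is 2.5 moles per mole of thiol. Since remaining thiol is unknown, we will vary the dose and use the plateau where solutions stay clear. Evidence in beverages is limited, so masked standard mixtures must match caffeic acid alone within about 10%. Only masked values will determine shelf life.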